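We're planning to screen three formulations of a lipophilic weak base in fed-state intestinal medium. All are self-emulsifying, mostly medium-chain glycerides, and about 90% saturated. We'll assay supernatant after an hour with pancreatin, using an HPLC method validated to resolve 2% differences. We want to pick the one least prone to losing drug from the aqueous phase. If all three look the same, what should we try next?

Many people would blame assay noise, but your method can already resolve any difference large enough to matter.

I'd look instead at the long wait between starting the reaction and reading it. Differences that are large early on can dwindle as a system settles. Silenced yeast DNA is an example: it blocks a freshly induced polymerase far better than unsilenced DNA does, but much of that contrast disappears with prolonged exposure.

Your formulations might likewise differ soon after pancreatin and converge as drug returns to the aqueous phase. You'd then call them equivalent and might pick the worst. Digesting for longer wouldn't expose that.

For a lipophilic acid in fasted medium, this type of formulation can give its top concentration during dispersion and its bottom one in the first minutes of digestion. Drug enters dense oil and precipitate, then partly recovers. With a base in fed medium, I can only suspect the same.

To find out, sample just before enzyme and at 5, 10, 15, 30 and 60 minutes. Inhibit lipase immediately, spin identically, and avoid any oil above the pellet. If a trough appears, rank the formulations on the drop from the pre-enzyme value to that minimum.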